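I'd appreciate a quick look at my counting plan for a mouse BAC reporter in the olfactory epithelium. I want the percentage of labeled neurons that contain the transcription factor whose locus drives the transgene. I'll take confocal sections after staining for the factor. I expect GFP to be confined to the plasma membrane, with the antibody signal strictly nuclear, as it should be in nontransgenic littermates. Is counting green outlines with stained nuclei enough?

That count is suitable. The time to distrust co-staining is when a reporter retains part of the native protein and the antibody detects that GFP fusion, so that one molecule supplies both signals. With GFP restricted to the plasma membrane and staining restricted to the nucleus, the signal you score cannot come from the GFP-bearing protein.

Use individual optical sections to assign each nucleus to its own outline, and include your routine controls. Then divide the outlined cells with positive nuclei by all outlined cells, and report the percentage as planned.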